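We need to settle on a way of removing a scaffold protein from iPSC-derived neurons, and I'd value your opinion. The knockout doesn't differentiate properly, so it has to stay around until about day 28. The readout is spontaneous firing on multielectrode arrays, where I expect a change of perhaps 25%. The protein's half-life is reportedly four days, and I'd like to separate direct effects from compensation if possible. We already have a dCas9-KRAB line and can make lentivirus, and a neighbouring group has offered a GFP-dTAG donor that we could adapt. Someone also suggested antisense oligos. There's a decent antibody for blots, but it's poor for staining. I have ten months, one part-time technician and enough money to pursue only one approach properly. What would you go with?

I'd go with the dTAG knock-in. With a four-day half-life, CRISPRi or antisense oligos would need about two weeks to remove 90% of the protein, which leaves ample time for compensation. A degron often works within hours and lets each well serve as its own baseline, which matters because variation between wells can easily exceed 25%.

1. In months one to three, adapt the donor and make the line. Replace the GFP with HA, which also gets around your staining problem. GFP may be tolerated, but if the extra bulk weakens the scaffold, your baseline already resembles a knockdown and a 25% effect could vanish. Choose the terminus away from known binding motifs, especially a C-terminal PDZ ligand. Deliver it with Cas9 RNP, and enrich with a removable, separately expressed selection marker. Keep two homozygous clones with normal karyotypes. Editing your dCas9-KRAB line preserves a fallback in the same background.
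2. In months four and five, confirm that tagged neurons differentiate, fire and express the protein like the parent. Compare firing side by side on the arrays across three platings, since even a small tag can impair function while blots look normal. Test 50 to 500 nM dTAGV-1 by blot at 2, 6 and 24 hours, aiming for about 90% loss, and try dTAG-13 if it is poor.
3. In months six to nine, run at least three independent differentiations, starting with about twelve wells per condition and adjusting for your pilot's variance. Once firing is stable after day 28, record a baseline, then at 2, 6 and 24 hours and daily for a week. Early changes are likelier to be direct, while later drift suggests compensation.
4. Include vehicle, the inactive dTAGV-1-NEG and untagged neurons with and without drug. Dose in a small volume of conditioned medium, since a medium change alone can shift firing more than your expected effect.

The main risk is that the tag disrupts the scaffold or degrades poorly at synapses, so set a decision point at month five. If it fails, deliver CRISPRi guides by lentivirus around day 28, after checking that dCas9-KRAB hasn't been silenced. I'd choose antisense oligos only if it has, and either fallback largely sacrifices the distinction between direct effects and compensation.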